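A circadian biologist watching clock proteins creep into the nuclei of cultured fly cells would naturally assume that the delay reflects the clock. Yet some sublines are simply poor importers, probably because a transport factor is scarce, and this could obscure differences between variants. A familiar stock can supply the very defect being studied.

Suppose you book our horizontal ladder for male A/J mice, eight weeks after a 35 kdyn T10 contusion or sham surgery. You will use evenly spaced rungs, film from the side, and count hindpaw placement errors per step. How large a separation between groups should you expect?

You too would be counting on a standard line's competence at an unchecked task, where any native weakness gets folded into the result. Read paw placement for nuclear import, and injury for the protein variant. If shams already misstep often, the gap could be small and the injury underestimated.

For the ladder, we can only suspect this. On CatWalk, uninjured A/J mice have abnormal print positions and about 50% step regularity, probably masking mild contusion on both measures.

Please pilot both groups on the ladder, with open-field Basso scoring. Demote ladder errors if the groups overlap despite a Basso deficit. Book CatWalk time too, averaging at least three uninterrupted crossings. There, the A/J deficit appears chiefly in girdle support, the percentage of time on forepaws alone or hindpaws alone, so make that primary and four-paw support secondary.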